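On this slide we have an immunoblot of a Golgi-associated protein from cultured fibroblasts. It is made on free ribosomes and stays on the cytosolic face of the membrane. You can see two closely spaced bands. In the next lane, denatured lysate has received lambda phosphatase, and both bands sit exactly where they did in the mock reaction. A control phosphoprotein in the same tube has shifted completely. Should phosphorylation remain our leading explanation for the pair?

Doublets arise when an antibody recognizes two forms that migrate differently. When those forms carry N-glycans, a phosphate-dependent gap can survive active phosphatase and close only once the sugars are also removed. For such proteins, you test phosphatase on deglycosylated material before deciding.

Our protein, however, never enters the secretory lumen, where N-glycans are attached. PNGase F would have nothing to remove, so we read this digest as it stands. Phosphorylation becomes less likely as the cause, although resistant phosphate is possible, and we turn to cleavage or alternative initiation.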